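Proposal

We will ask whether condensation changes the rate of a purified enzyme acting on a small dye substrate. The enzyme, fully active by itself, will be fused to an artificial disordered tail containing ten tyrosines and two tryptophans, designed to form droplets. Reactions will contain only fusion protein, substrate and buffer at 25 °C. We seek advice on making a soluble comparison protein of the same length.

Review

Making this control means editing away one property, which misleads if the edited residues also support the activity being measured. That happens in TDP43, where removing all aromatics outside the helix takes away two tryptophans needed for efficient splicing, and condensation gets the blame.

For that to happen here, catalysis would have to rely on something else the tail supplies. But the enzyme is fully active without any tail, and the tube holds no partners to recruit. There is no native tail function to lose.

Use the ordinary design and replace all twelve aromatics with serine in one construct. Confirm that it stays soluble at the assay concentration, then compare initial rates at equal enzyme and substrate concentrations. There is no need for a series separating the aromatic types.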